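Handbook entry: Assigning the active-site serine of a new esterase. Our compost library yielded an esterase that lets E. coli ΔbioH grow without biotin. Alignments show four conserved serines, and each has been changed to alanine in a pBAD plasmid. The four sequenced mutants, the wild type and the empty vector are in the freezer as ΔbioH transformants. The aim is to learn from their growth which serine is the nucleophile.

1. Make M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids and antibiotic. Glycerol allows basal pBAD expression.
2. Pour three sets: 0.1 U/mL avidin, avidin plus 0.02% arabinose, and biotin without avidin. Avidin captures stray biotin, while the biotin set checks viability.
3. Streak all six strains on each, so every plate carries its controls.
4. **Decide from the avidin plates without arabinose**, provided the wild type grows well and the vector does not. Cells need only a few hundred biotin molecules, so an induced enzyme may supply enough even without its nucleophile. If the wild type needs arabinose, use the least that works.
5. Keep viable mutants that fail there, including those that arabinose rescues. Growth only upon induction is consistent with losing the nucleophile, although evidence for such rescue is limited and some mutants may be completely inactive.
6. If all mutants grow uninduced, reduce expression with glucose and recheck the wild type, because even leakage can suffice.
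7. Compare purified candidates with wild type at 3 to 100 nM, since unstable proteins also fail on plates.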